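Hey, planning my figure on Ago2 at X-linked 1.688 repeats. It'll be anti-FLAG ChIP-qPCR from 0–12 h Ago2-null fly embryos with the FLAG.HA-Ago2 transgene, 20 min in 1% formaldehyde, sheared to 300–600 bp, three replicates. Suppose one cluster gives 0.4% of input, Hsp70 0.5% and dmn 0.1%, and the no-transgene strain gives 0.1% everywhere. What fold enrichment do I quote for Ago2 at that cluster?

The straightforward number is fourfold: 0.4% of input at the cluster divided by 0.1% at the same site in the no-transgene strain. Normalising to dmn gives the same result, and Hsp70 comes out at fivefold, so the cluster is close to your positive control.

The one thing I'd wonder about is whether tagged Ago2 behaves like the native protein, particularly in dosage compensation. To mislead you here, though, the tag would have to send Ago2 to a repeat it normally ignores, or substantially alter its occupancy there. FLAG.HA is only a short peptide, there is no untagged Ago2 competing for sites in the null background, and the protein would be showing the expected selectivity, with signal at Hsp70 and only background at dmn. Nothing there suggests mistargeting, and your figure reports occupancy, which doesn't require a claim about dosage compensation.

So fourfold holds. Quote it as "FLAG.HA-Ago2 was enriched about fourfold over the no-transgene control", and plot percent input for both strains with all three replicates shown.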